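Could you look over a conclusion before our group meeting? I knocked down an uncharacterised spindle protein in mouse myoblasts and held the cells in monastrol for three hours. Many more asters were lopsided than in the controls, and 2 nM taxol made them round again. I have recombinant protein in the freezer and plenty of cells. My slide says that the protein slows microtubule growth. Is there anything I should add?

Change the slide to "involved in spindle microtubule dynamics, direction undetermined". Losing an assembly promoter can also give lopsided asters that taxol corrects. Evidence for this is thin and labs' results are mixed, so check your myoblasts.

Ice control and knockdown cells for an hour, rewarm, and measure spindle volume from time zero. Then polymerise tubulin with and without your protein, confirming filaments by microscopy. Slower regrowth after knockdown, together with more polymer when protein is added, indicates a promoter. The reverse supports an inhibitor. Claims about plus-end speed need mitotic EB3 tracking.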